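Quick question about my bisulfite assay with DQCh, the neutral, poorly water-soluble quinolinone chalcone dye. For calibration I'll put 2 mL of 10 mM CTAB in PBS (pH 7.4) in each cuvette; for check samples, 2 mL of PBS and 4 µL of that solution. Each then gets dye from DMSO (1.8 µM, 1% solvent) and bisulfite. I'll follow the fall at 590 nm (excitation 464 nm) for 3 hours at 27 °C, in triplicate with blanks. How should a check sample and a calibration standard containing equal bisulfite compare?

Your signal depends on both the amount of unreacted dye and its surroundings. A hydrophobic, polarity-sensitive chalcone should be dissolved and relatively bright in micelles. Cationic CTAB also concentrates bisulfite and sulfite beside it, accelerating the addition that removes the 590 nm emission.

Could dye left in the water distort the signal? At 10 mM CTAB, micelles greatly outnumber dye molecules, and a poorly soluble neutral dye should partition strongly into them. Any small free fraction would be constant across your standards and absorbed into the calibration.

The check samples are different, though. Adding 4 µL to 2 mL gives only 20 µM CTAB, a 500-fold dilution. The critical micelle concentration is about 1 mM in water, and salt lowers it to very roughly 0.1 mM in PBS. You would still be below it, with essentially no ordinary micelles. The dye would be in water, in small aggregates or on the cuvette walls. Aggregation or adsorption could even lower the signal over three hours without any bisulfite, and blank subtraction would not restore the missing brightness or rate enhancement.

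The two will therefore not match. Expect the check sample to start dimmer, possibly with a shifted spectrum, and show a slower, smaller bisulfite-dependent fall. Reading that fall against your calibration will probably underestimate bisulfite, whereas using raw final intensity could falsely suggest a high concentration. Make the check samples 10 mM in CTAB too, with the same PBS and DMSO, and confirm that the bisulfite-free traces agree.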